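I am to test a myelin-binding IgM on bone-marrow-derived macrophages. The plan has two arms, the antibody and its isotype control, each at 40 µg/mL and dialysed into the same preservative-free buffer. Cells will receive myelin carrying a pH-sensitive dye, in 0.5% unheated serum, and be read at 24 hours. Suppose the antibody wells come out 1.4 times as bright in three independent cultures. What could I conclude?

Azide in the stocks would be anyone's first worry, but dialysis takes care of that. I am less comfortable that my baseline is itself a treatment. Every well gets an added protein, so nothing tells me what the cells do when left alone. A ratio rises just as readily when its bottom falls as when its top climbs, and two arms can't reveal which one moved.

My denominator is the control IgM. If it cut uptake by 30% and our antibody did nothing, I would get 1/0.7, or about 1.43. That is the whole of the supposed effect, and I would be crediting an inactive antibody with clearing myelin.

Is that realistic? In microglia, control IgM can push 24-hour myelin uptake below vehicle. The evidence is limited to one product in one laboratory, and the mechanism is unknown, so for macrophages it is only a suspicion. Still, all I could conclude is that the two IgMs differ.

I'll add wells with cells, myelin and dialysis buffer to every plate. Within each culture I'll calculate test/vehicle, control/vehicle and test/control, then take confidence intervals from the log ratios across the three cultures. Control/vehicle should show whether macrophages are suppressed too. I'll claim increased uptake only if the test/vehicle interval lies above 1, and call that increase specific only if the test/control interval does as well.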